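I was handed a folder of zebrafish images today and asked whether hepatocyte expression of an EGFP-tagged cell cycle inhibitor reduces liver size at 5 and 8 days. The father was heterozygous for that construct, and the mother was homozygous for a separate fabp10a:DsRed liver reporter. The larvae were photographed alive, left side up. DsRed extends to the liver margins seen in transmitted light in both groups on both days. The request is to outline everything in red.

Before I start, I need to know whether red could mean something different in the two groups. That can happen when the signal is Cy3-streptavidin. It relies on the hepatocytes' own biotin, and a transgene that disturbs those cells can abolish staining in carriers while leaving siblings bright. With images like that, I would check EGFP against Cy3 at an age when both were present and, if they agreed, use EGFP for carriers and the stain for siblings.

My red signal, though, comes from an independent reporter that every larva inherited from its mother. Biotin plays no part in it. A reporter could itself be silenced, but this one reaches the anatomical margins in both genotypes on both days. I therefore already have a shared label that shows the whole organ.

I will do the job as requested. I will mask the filenames, hide the green channel, and draw around each left lobe in DsRed, leaving out gut and yolk. Then I will compare genotypes within each day and report projected left-lobe areas with confidence intervals.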